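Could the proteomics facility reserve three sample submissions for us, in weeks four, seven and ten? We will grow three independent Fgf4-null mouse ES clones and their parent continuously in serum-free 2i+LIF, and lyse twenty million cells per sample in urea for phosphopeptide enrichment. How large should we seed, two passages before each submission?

Clonal quirks are the usual concern, but your three independent clones cover that. What remains is that seeding calculations need a growth rate, and you have no assurance that a mutant will hold its parent's rate through months in defined medium. Errors in that rate multiply. If you assumed tenfold expansion per passage and got fourfold, two passages would leave you about six times short, and all three clones could miss a slot together.

Fgf4-null cells can slow markedly during prolonged serum-free 2i+LIF culture, although MEK is already inhibited, and the cause is unexplained. Please maintain them in 2i+LIF with 10% fetal bovine serum, preferably alongside parental cells treated identically. Before each submission, calculate F, the cells harvested divided by the cells seeded, from recent passages. Seed at least twenty million divided by F squared, with some to spare. Wash out the serum at least one day before lysis, since it stimulates the signalling you want to measure.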